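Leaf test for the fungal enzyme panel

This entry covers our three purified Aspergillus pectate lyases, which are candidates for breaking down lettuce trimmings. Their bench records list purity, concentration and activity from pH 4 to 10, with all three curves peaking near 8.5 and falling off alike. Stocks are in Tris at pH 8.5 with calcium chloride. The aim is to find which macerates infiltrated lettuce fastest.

1. Keep all three in the existing Tris buffer. Separate buffers are needed when pH preferences differ, because a common one then handicaps some candidates. These measured curves match, so none is disadvantaged.
2. Infiltrate each at 0.4 mg/mL with equal calcium, so that doses are comparable.
3. Place buffer alone and inactivated enzyme alongside, because alkaline solution or protein may injure leaves without catalysis.
4. Score softening against the controls at five hours and then daily, to catch fast and slow responses. Report the ranking as measured at pH 8.5.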